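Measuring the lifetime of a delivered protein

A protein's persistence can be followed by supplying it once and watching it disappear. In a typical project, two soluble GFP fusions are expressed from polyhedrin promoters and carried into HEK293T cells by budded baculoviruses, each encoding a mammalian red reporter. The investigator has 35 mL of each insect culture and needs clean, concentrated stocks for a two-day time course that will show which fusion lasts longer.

Filter the harvest while it is dilute, and do not filter it again once concentrated. The customary final filtration can severely deplete delivery of protein held loose inside the envelope, with little effect on titre. A decay curve then starts near background, and a poorly delivered fusion can be mistaken for a short-lived one. Shearing of the envelope is the likely but unproven explanation.

1. Clarify each culture for 10 minutes at 4,000 × g.
2. Filter the supernatant through 0.45 µm PVDF. This may cost some cargo, but leaves good delivery.
3. Centrifuge in sterile tubes for 90 minutes at 80,000 × g.
4. Gently take up each pellet in 1 mL of ice-cold sterile PBS, pH 7.4, and aliquot aseptically.
5. Store for up to two weeks at 4 °C, or at −80 °C with 5% glycerol, rechecking delivery after thawing.
6. Culture a sample, since sterility is not guaranteed, and replace contaminated stocks.
7. Confirm packaging by checking that GFP travels with virions on a 20–60% sucrose gradient.
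8. Spin serial dilutions onto HEK293T cells for 30 minutes at 600 × g. By flow cytometry, read green at 4–8 hours and red at 24 hours.
9. Calculate transducing units per mL as 0.1 × cell number ÷ mL of stock giving 10% red cells.
10. Run the time course at non-saturating doses that give green well above background. Wash away the inoculum, follow each background-subtracted signal from its own peak, and allow for dilution by cell division when comparing declines.

Any extra handling step, including a compulsory filtration, must first be checked on a divided stock at equal, non-saturating transducing units per cell. Weaker green with unchanged red reveals lost cargo. No pore size is known to be safe, and there is no standard correction factor.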